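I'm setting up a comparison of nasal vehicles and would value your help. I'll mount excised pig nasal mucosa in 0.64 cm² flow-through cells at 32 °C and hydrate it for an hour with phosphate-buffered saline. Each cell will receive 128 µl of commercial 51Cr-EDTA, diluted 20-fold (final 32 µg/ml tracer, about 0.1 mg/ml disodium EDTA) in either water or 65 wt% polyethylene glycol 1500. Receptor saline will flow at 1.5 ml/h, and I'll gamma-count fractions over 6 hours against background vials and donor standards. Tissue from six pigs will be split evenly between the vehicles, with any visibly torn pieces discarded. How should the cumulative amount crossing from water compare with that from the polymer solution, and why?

Let's start with what each vehicle does to the tissue. Chromium-EDTA is small and hydrophilic, so it crosses mainly through water-filled paths between cells. Water keeps those paths swollen, whereas 65% PEG draws water out and shrinks them. The polymer's viscosity and the osmotic flow towards the donor also slow delivery.

Could the free EDTA open junctions by binding calcium and obscure this? We have about 0.3 mM, or only 35 nmol per cell, whereas enhancement usually takes millimolar levels. The tissue's own calcium and magnesium should occupy much of it, and both vehicles carry the same dose. It would have to act strongly and preferentially in PEG to reverse the order, which is implausible.

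We should also consider that 128 µl of PEG solution will be diluted by the water it draws up. That may narrow the gap with time, but even doubling its volume leaves a strongly hyperosmotic solution, and dilutes the tracer too.

We therefore expect clearly more cumulative tracer to cross from water over six hours, plausibly severalfold as a rough estimate. Hydrated mucosa offers a more open aqueous pathway, while PEG dehydrates it and slows the tracer's arrival.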